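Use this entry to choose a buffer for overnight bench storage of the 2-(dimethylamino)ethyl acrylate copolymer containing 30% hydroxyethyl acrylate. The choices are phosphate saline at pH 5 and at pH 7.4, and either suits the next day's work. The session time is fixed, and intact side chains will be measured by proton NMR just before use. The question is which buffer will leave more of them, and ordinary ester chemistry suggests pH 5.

A hasty calculation would get the size of the benefit wrong, predicting 250-fold slower hydrolysis at pH 5 when the gain is nearer tenfold. That matters when the factor is used to set a storage time.

1. Rank the buffers by the usual reasoning. This task needs only their order, and between pH 5 and 7.4 the lower pH does protect better.
2. Omit a rate series, because the timing is fixed and the planned spectrum will tell you what remains.
3. Dissolve the polymer in the pH 5 buffer and proceed.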